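Living things take their recent past into an experiment. Rat abdominal fat, for example, responds to the hormone angiotensin II in culture when collected from fed animals at midday, but not after a fast. The dishes are identical, and the difference probably lies in a depleted signalling protein.

Whole animals do it too. Mice normally learn a fear more readily after watching others acquire it, but housing them alone from the day before they watch weakens their later learning. No one has established why.

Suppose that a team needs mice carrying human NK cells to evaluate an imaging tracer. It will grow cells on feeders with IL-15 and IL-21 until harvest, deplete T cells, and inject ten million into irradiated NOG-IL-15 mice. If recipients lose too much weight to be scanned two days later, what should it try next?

The cytokine bath, like the fast or the isolation, precedes the test but can shape it. Activated NK cells can cause this early loss themselves, so stricter T-cell depletion would probably waste another cohort.

Here, unusually, withholding something helps. Washing the cells and omitting all cytokines for the final two to four days can prevent the loss without reducing engraftment. Start with two days, and give 0.9 Gy four days before transfer. Because laboratories report differing outcomes, compare rested cells, unrested cells and irradiation alone, checking both daily weights and where the cells settle.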